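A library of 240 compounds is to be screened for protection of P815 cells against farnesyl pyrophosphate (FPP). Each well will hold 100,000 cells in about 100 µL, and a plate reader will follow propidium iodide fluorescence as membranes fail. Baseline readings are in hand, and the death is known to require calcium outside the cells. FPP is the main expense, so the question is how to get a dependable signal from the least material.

Work backward from the signal. Fluorescence rises when dye enters dying cells, and death requires both calcium and FPP that reaches those cells. As a rough balance, available FPP equals added FPP minus precipitated FPP.

Calcium therefore plays two roles, because it permits killing and can also bring FPP out of solution. Dosing into a calcium-containing buffer lets that loss begin at once, even if the stock is calcium-free. Since the two reagents need not arrive together, the cells should meet FPP first.

Wash away calcium and plate the cells in 80 µL of 0.9% NaCl with dye. Preincubate with compounds for 20–30 minutes and read the baseline, F₀. Add 20 µL of 5× FPP in saline, wait 10 minutes, then mix in 2 µL of 100 mM CaCl₂ to reach 2 mM. Follow F(t)/F₀ for an hour.

Detectable death should take about 1 µg per well instead of the 3–6 µg needed in Tyrode's buffer, though reliable screening may take 1.2–3 µg. The precipitation explanation remains unproven, so pilot both orders in one buffer.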